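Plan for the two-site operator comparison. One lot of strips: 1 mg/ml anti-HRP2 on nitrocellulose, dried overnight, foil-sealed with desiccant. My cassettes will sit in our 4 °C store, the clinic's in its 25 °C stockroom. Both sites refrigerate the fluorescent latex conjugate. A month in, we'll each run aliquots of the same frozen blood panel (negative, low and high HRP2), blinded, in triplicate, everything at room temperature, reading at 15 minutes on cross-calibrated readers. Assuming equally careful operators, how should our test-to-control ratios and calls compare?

The one systematic difference you have built in, besides the operators, is a month of cassette storage at 4 °C versus 25 °C, so the question is whether that could masquerade as an operator effect.

Warmer storage could in principle reduce capture antibody activity or change how the membrane wets. To shift the ratio, it would have to affect the test line differently from the control line by more than ordinary strip-to-strip scatter. Antibody dried onto nitrocellulose and sealed in foil with desiccant is generally very stable, which is why commercial tests in this format keep for a year or more at room temperature. Your lot may lack their stabilisers, but one dry month at 25 °C is a mild challenge. The latex conjugate is the component more likely to deteriorate, and both sites refrigerate it.

The opposite risk lies with your cassettes. Opening a cold pouch can condense moisture on the membrane, and a cold strip runs more slowly. Since you are running everything at room temperature, this should not arise, provided the pouches warm up before you open them. Roughly 30 minutes is usually enough for individual pouches.

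I would expect the two sites to give closely similar test-to-control ratios, with differences comparable to the scatter among your triplicates and no substantial offset in either direction. The negatives should be negative at both sites, and the low and high samples should be positive and in the same order. If the low sample sits very near the cutoff, an occasional discordant call could occur at either site without implying a difference in skill. The storage difference is unlikely to confound the comparison, and you can run it as planned.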